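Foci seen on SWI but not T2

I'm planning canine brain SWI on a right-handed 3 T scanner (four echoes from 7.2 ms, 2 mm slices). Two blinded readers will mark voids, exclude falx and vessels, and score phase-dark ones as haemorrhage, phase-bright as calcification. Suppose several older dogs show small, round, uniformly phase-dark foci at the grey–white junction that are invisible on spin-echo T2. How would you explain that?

The two sequences respond differently to the same tissue. A small deposit with a different magnetic susceptibility disturbs the field well beyond its own boundary. Spin-echo T2 refocuses most of the resulting dephasing, whereas the gradient echoes of SWI let it accumulate. A submillimetre deposit can therefore bloom into a visible void at 3 T while being averaged away on T2.

Calcium also produces voids, so the identification rests on phase. Relative to surrounding brain, haemosiderin is paramagnetic and calcification is diamagnetic, and on a right-handed system they appear dark and bright respectively. Misclassification would require the apparent sign to be reversed. Aliasing can do this in large or dense deposits, especially at late echoes, but it generally leaves mixed or ringed patterns. Small, uniformly dark foci are the least ambiguous case, and the 7.2 ms echo provides a check with little wrapping. Mineral containing enough iron could look the same, but is a less likely explanation for scattered foci at this site.

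The sign rule also assumes the usual display convention and slices roughly perpendicular to the main field, and an error in either would be shared by both readers. Transverse slices of a dog lying along the bore have suitable geometry, and veins in the same images offer a paramagnetic reference. Veins seen end-on could themselves mimic foci, but they continue through adjacent slices and are already being excluded.

The likeliest explanation is cerebral microbleeds, meaning small haemosiderin deposits from earlier leakage, and their absence on T2 is expected from the greater sensitivity of SWI. In older dogs, the grey–white location is compatible with age-related small-vessel disease, including amyloid angiopathy, although imaging alone cannot establish the cause. Scoring them as haemorrhage is reasonable, bearing in mind that the voids overstate their true size.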